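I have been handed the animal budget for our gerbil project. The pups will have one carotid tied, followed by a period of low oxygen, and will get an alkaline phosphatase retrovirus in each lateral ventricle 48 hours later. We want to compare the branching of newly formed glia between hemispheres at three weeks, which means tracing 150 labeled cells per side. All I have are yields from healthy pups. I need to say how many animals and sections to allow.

What sets my yield? It starts with the cells that are dividing within reach of the vector on injection day. Those are mainly progenitors, and the insult will probably have just killed many of them. Stem cells may be expanding by then, but from a tiny base. If I budget from healthy pups, I am likely to run short on the very side we care about.

I know of this shortfall only from limited work in rats, so I need a gerbil estimate. I will request a pilot, including hypoxia-only shams, with harvests 48 hours and three weeks after injection. At each I will calculate R as labeled cells on the ligated side over labeled cells opposite.

The early R gives me a provisional allowance of 1/R times as much injured tissue. Should it be one third, I triple the sections, adding pups if sections run out. If R falls further by three weeks, I will budget from the later value.

I will also record total labeled cells beside each shape category, because one shape could look more common simply through the loss of others.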